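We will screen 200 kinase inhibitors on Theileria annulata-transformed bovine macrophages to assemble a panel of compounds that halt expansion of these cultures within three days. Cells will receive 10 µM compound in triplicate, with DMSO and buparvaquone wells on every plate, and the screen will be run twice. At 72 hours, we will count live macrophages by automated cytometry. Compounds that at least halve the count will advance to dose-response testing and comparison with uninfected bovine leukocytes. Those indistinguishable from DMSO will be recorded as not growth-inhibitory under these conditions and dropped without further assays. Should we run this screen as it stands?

The aim is a panel of compounds that stop these cultures expanding within three days, so I need to ask whether a live count at 72 hours could misreport that. Theileria-transformed macrophages proliferate quickly enough to double more than once in that window. A prompt arrest should therefore halve the count relative to DMSO even without killing, and buparvaquone will show on each plate how well the assay detects a loss of parasite-driven growth.

Could a discarded compound still be doing something interesting? It might damage the schizont while the host cell keeps dividing for a while, or reduce invasiveness without affecting proliferation. That would matter if the negatives were being called inactive against the parasite. Here they are only recorded as not growth-inhibitory under these conditions, and a compound that acts later falls outside the panel's purpose.

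At 10 µM, many kinase inhibitors hit several targets, and some will be generally toxic. I expect plenty of nonselective hits, but dose-response testing and the uninfected leukocytes are there to begin sorting those, and no particular kinase is being assigned a role. Counting cells also avoids the distortion that metabolic effects cause in ATP or dye-reduction assays. Altered adhesion could shift cell recovery, though routine complete harvesting should keep that small against a twofold threshold. Triplicates in two runs make it unlikely that a strong inhibitor will pass for DMSO by chance.

The measurement matches the property being selected, and I am confident that the conclusions stay within what it can support. Yes, I would run the screen as it stands.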